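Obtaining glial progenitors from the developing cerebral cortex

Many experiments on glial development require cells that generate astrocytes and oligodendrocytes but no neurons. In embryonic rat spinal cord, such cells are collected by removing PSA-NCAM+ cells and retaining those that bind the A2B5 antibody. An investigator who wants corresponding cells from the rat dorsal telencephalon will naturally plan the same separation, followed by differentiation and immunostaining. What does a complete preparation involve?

In this tissue, the separation must be followed by a week of selective culture. A subset of dorsal telencephalic neurons carries A2B5, so even a technically sound sort delivers mostly neurons. At E15, the best age for isolation, about three cells in four express βIII-tubulin. Shifting the dissection date does not avoid the overlap, which extends from E13 to E20 in Sprague Dawley rats.

Begin by magnetically isolating the A2B5+/PSA-NCAM− fraction at E15. Plate it on fibronectin/laminin in DMEM-F12 supplemented with Bottenstein–Sato additives and 10 ng/mL bFGF. Maintain the culture for seven days, during which it is passaged twice. This is the decisive stage, and it takes neurons from a majority to a level that staining does not detect.

The growth factor matters. Neurons survive poorly in this medium but persist when PDGF-AA replaces bFGF. Practical experience, rather than a formal assay, indicates that they also attach less firmly to the coating, and proliferating progenitors may additionally outgrow them. Success does not depend on which influence is strongest.

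On day seven, stain an aliquot. It should retain A2B5, nestin and Sox2 and lack βIII-tubulin. Where neurons linger, a further passage is the first thing to try.

To test glial restriction, replate in bFGF for two days and then differentiate three parallel cultures for six days. Medium with 2% FBS gives GFAP+ astrocytes. Medium with 1 ng/mL PDGF-AA, 49 nM T3 and 45 nM T4 gives GalC+ oligodendrocytes. Medium with 10 ng/mL NT-3 and 100 nM retinoic acid should give no neurons, with freshly isolated, unsorted cells serving as the positive control.

Schedule the dissection at least a week ahead of any experiment, and use the twice-passaged, culture-selected cells as the starting glial progenitors.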